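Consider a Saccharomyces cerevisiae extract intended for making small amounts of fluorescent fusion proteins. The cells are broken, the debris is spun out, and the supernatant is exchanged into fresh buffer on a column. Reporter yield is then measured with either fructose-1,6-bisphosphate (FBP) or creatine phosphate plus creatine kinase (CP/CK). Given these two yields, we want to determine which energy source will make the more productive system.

Translation consumes ATP and GTP, so yield depends on their regeneration. CP/CK regenerates ATP in one step, using an added enzyme. FBP requires a series of lysate enzymes and their small-molecule partners. The column retains the enzymes in the collected extract but probably depletes those partners.

Yield must therefore be written Y(source, preparation), and the ranking is given by:

R(preparation) = Y(FBP, preparation) / Y(CP/CK, preparation).

Because desalting can selectively shrink the numerator, R(desalted) < 1 does not imply R(crude) < 1. In Pichia, R(crude) can be around two. That estimate has slender support, and an advantage in Saccharomyces is unproven.

Nor can we assume that supplements recreate crude extract. The missing components are unidentified, NAD and phosphate appear insufficient, and added NAD can lower crude yields.

It follows that R(crude) must be measured. Remake the extract and keep half off the column. Run both sources in both halves, starting at 20 mM with 35% lysate and one reporter, and subtract no-template blanks. Tune each source separately, then choose crude extract with FBP if it equals or exceeds the best CP/CK yield across independent preparations.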